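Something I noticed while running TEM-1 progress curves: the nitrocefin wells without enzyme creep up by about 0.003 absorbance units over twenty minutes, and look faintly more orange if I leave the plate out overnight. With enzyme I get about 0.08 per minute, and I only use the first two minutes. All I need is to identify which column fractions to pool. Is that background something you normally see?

Yes, that's normal. Nitrocefin hydrolyses slowly on its own in buffer, which explains both the creep and the orange tint overnight. Your background is about 0.00015 absorbance units per minute, or roughly 0.2% of the enzyme rate. Over a two-minute read it's too small to affect which fractions you choose, so you don't need to subtract it.

Carry on as you are, with one buffer blank per plate and the same dilution and volume for every fraction. If the strongest fractions turn red almost immediately, dilute them another ten- to hundredfold and reread, because running out of substrate makes the peak look flatter than it is.

TEM-1 is so active that even traces in the tails give colour, so pool by relative rate. I'd take the fractions above roughly 10 to 20% of the peak, checking them on SDS-PAGE if purity matters, and keep the side fractions until you've confirmed that the pool is active.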